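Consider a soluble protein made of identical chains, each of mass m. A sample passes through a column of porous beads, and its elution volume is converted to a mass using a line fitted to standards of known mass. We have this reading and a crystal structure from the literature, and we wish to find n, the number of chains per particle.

Pores discriminate by hydrodynamic radius R. For globular standards, mass scales approximately as R³, so the reading is about nm(R/R₀)³, where R₀ is the radius of a standard of equal mass. One reading cannot fix both n and R/R₀. A radius 13% smaller turns six into four, as can dissociation through dilution. Therefore obtain mass M independently of shape, for example by native mass spectrometry, and calculate n = M/m at several concentrations. The crystal cannot supply n, because one strain-specific cysteine can change it. Compare the sequences, and measure with and without reductant.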